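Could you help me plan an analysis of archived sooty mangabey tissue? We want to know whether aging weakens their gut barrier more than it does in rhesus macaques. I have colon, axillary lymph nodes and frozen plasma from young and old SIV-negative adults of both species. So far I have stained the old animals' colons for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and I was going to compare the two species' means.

Colonic LPS and MPO staining reflects uptake, retention and resident cells as well as leakage, so its normal level can differ between species. Healthy African green monkeys have more of both than healthy rhesus and overlap some rhesus with chronic SIV, yet they have unbroken epithelium and almost no LPS in peripheral nodes. That evidence is narrow, and mangabeys may be different again. You need to measure their baseline, because a gap between your old animals might have been there all their lives.

1. Use healthy young adults to define normal for each species and tissue. Stain them alongside fresh sections from the old animals, with chronically SIV-infected rhesus tissue as a positive control.
2. For LPS-core and MPO, calculate 100 × positive area / tissue area, averaging 9–12 fields at 200× per animal. Weigh the difference between old and young against the variation among animals of that species.
3. Stain claudin-3 to see the barrier itself. Trace three or four stitched stretches of epithelium at 100× and calculate 100 × damaged length / total length.
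4. Stain adjacent sections with polyclonal anti-E. coli, since abundant LPS can coexist with little of this second marker.
5. Apply both microbial stains to the axillary nodes to see whether material has traveled beyond the gut.
6. Measure LPS, soluble CD14 and intestinal fatty acid-binding protein in plasma, including earlier samples from the same animals if you have them.

Give the most weight to the baseline, the epithelium and the nodes. Strong staining at both ages with a continuous lining and clean nodes means local containment. A rise with age, accompanied by breaks and microbial products in the nodes, means the barrier is failing. Compare the species on those changes with age, and check whether diet or housing also differed between groups.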